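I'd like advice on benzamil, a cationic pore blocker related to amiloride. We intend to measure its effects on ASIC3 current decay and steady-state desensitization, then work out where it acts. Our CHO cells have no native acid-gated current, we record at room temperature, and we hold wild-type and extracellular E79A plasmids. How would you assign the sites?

Contaminating currents would be the usual concern, but your cells have none.

Be careful about inferring a function from what a substitution removes, because the same residues often support something else. Disabling a secretory protein's export signal can also prevent sugar attachment next door, possibly by impairing recognition by the attaching enzyme. E79A changes desensitization even without drug, so a lost benzamil effect could make an extracellular site look essential when binding is untouched.

With amiloride, E79A abolishes the steady-state shift, yet positive voltage nearly does so too, while weakening block and sparing the slowed decay. That shift probably involves the pore. Benzamil may differ, so begin with wild type at −70 and +50 mV in matched solutions. Measure block, decay and midpoint shift separately, with drug-free controls at each voltage. Provisionally place voltage-dependent effects within the membrane field, and cross-check with mutants that gate normally without drug.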